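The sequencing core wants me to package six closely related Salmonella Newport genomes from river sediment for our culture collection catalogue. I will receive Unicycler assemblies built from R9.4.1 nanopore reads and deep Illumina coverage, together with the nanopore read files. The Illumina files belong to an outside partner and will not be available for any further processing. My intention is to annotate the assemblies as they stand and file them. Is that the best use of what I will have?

Having nanopore files makes me think of medaka, which uses them to correct an assembly's bases. I should remember when omitting it is a mistake. With Unicycler assemblies of closely related Salmonella Newport from these read types, medaka followed by the Illumina-based corrector NextPolish gets down to a handful of errors, while NextPolish alone stops at a few dozen. If I could run both, I would do one round of the first and four of the second.

I will have no Illumina reads, though, so no short-read correction can follow. Whatever medaka produced would be my final sequence. In such genomes it turns Unicycler's tens of errors into a couple of thousand, and I would have nothing to repair them with. Unicycler has already drawn on the Illumina data, which makes its output the more accurate of my two options by a wide margin.

My original intention stands. I will annotate the supplied assemblies, record how they were built and put them in the catalogue.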